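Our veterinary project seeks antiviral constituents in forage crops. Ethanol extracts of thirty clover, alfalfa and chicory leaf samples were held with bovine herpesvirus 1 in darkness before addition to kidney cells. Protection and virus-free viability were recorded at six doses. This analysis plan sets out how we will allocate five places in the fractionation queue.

Green leaves extracted in ethanol probably carry pheophorbide A, and this virus is enveloped. Traces of that chlorophyll product can supply all the observed protection even in darkness, so raw rankings could fill our queue with one known compound.

We will quantify it in every extract by HPLC at 650 nm against an authentic standard. Because experience elsewhere is inconsistent, the analyst must verify its activity in three independent dilution series using our virus, cells and lighting, sampling the steep region densely.

We will fit P(c) = c^h / (EC50^h + c^h), with slope h and half-protective concentration EC50. For each dose, c equals dose times pigment mass fraction, and excess equals measured fractional protection minus P(c). Predictions near 100% will trigger further dilution, since saturation conceals other actives.

Qualifying extracts must show non-toxic, dose-dependent protection above 80% and significant positive excess, allowing for assay and prediction error. Up to five will advance, ranked by excess. We will repeat the comparison after partitioning and fractionation, which concentrate the pigment. Excess does not establish a new antiviral.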